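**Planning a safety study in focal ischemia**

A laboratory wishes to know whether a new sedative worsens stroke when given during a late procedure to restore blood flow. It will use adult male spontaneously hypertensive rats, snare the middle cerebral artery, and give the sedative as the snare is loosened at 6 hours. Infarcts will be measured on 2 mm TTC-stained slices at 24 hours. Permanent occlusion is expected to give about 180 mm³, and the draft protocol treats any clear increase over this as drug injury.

That rule would condemn an innocent sedative. In this preparation, 6-hour release produces about 1.5 times the permanent infarct and more swelling, so roughly 270 mm³ might appear with no drug at all. The permanent volume is a reasonable ceiling for release at 4 hours or earlier, with release at 2 to 4 hours roughly reaching it. Findings on later release vary from one laboratory to another, so the work begins with a local check.

1. Size a pilot with n ≈ 16 × (SD / difference)² + 1 per group, which gives 80 percent power at a two-sided 5 percent level. Start with an SD of 40 to 45 mm³. An SD of 45 and a difference of 90 call for five rats per group, plus an allowance for exclusions.

2. Randomize rats to release at 6 hours or to a sham release that leaves the artery closed. Verify reflow by eye.

3. Keep anesthesia and feeding alike. Measure glucose before release, as fasted rats that eat between operations show a rise.

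4. Collect all brains 24 hours after occlusion begins, and code them. On each slice, subtract surviving ipsilateral area from contralateral hemisphere area, multiply by 2 mm, and add up the slices. An overshoot can be expected to survive this edema correction. Give swelling separately as the contralateral to ipsilateral hemisphere ratio, which edema pushes below 1.

5. Interpret the pilot. No increase despite verified reflow means that the allowance can be dropped. An increase calls for an endpoint at 7 days or later before it is described as additional tissue loss.

6. Recalculate group sizes from the pilot's mean and SD, using the smallest drug effect that matters.

The main study should then contain permanent, released vehicle and released sedative groups. Attribute harm to the sedative only if its infarcts exceed those of vehicle rats released at the same time.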